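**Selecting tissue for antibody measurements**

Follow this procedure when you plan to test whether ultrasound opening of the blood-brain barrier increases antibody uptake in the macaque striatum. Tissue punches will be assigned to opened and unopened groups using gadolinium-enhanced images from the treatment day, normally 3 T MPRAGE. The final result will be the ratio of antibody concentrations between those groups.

1. Add post-contrast T1-SPACE, a variable-flip-angle 3D turbo spin echo, at TR 700 ms and TE 6.4 ms. It can reveal leakage that MPRAGE barely shows, possibly by darkening flowing blood. Overlooked openings could put treated tissue among your controls and distort the ratio.
2. Compare both scans in alternating order during two to four earlier sessions, because the benefit varies between labs.
3. Assign punches from SPACE if it wins in both orders. If it does not, assign them from MPRAGE, using subtraction and vessel masks as needed.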